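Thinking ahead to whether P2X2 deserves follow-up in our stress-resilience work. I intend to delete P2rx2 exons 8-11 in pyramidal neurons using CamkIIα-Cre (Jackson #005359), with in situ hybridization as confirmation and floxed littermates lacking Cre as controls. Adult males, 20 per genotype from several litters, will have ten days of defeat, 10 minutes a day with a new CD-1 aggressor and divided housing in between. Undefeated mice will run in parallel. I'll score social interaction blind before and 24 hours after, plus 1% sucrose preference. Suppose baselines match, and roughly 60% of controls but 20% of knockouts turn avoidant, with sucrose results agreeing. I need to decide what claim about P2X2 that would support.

If this result later proved misleading despite clean controls, I would look first at the breeding. This Cre line can recombine floxed alleles in the male germline, so a Cre-positive father can pass a deleted allele even to Cre-negative pups. Routine genotyping and in situ hybridization could miss that. However, both groups would inherit it equally, so you would still be comparing neuronal loss with retained expression, on a heterozygous background. That is unlikely to manufacture your difference. Bring Cre through the mother and genotype for the deleted allele.

Your littermates also can't reveal an effect of Cre itself, since only the knockouts carry it. The transgene would have to cut susceptibility by about two thirds while leaving baseline and undefeated behaviour unchanged. That is possible, but much less likely than an effect of the deletion. A Cre-only group would settle it in the follow-up.

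Finally, this driver is strongly active in hippocampal CA1, so knockouts might avoid less because they remember the aggressors poorly. That would be a serious alternative if social interaction were your only readout. Preserved sucrose preference doesn't depend on recognising a CD-1 mouse, so its agreement favours broader protection from the effects of defeat.

Your result would support the claim that deleting P2rx2 in CaMKIIα-Cre-expressing forebrain neurons, chiefly pyramidal cells, reduces the susceptibility of adult male mice to defeat-induced social avoidance and loss of sucrose preference. In other words, P2X2 in those cells normally contributes to stress vulnerability. Twelve of 20 against four of 20 gives a two-sided Fisher's p of roughly 0.02, although the effect size remains imprecise. It would not identify the responsible brain region or show that blocking P2X2 reverses established symptoms. It does merit follow-up, and regional deletion in adults is the natural next step.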